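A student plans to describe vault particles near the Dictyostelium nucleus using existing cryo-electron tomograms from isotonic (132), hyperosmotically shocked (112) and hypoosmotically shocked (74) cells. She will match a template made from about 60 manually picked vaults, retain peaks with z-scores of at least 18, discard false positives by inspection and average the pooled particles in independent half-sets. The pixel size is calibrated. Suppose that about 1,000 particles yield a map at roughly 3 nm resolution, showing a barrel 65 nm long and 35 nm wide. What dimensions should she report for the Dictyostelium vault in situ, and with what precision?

With the pixel size calibrated, the main question is whether picking or pooling could shift the average away from the typical particle.

Template matching favours particles resembling the template, and independent half-sets do not remove a bias shared at the picking stage. However, your template comes from these cells, vaults are large and distinctive, and you are combining a stringent threshold with inspection. Noise is very unlikely to be reproducing the template here. You may miss open or distorted vaults, but that only limits the description to intact particles.

Pooling osmotic conditions would matter if shock changed the shell by a few nanometres. A vault is a protein cage permeable to water and small solutes, so it should not swell or shrink like a vesicle. Crowding might deform it slightly, but a large change is unlikely. Averaging each condition separately is an easy check with the particles you already have.

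The remaining uncertainty is where you place the edge. The 3 nm resolution is not itself an error bar, because a wall's position can be located more finely than that. Still, the apparent outer surface moves with contour level and filtering, particularly at the caps. I would roughly expect 1 to 2 nm of uncertainty in each dimension, and you can assess it by comparing half-maps and sensible thresholds.

Report the vault as approximately 65 nm long and 35 nm at its widest, in whole nanometres, with an estimated measurement uncertainty of about 2 nm. State that these values come from an average of about 1,000 intact particles at roughly 3 nm resolution, pooled across three osmotic conditions, and say how you defined the boundary. That uncertainty applies to the average and does not describe variation among individual vaults.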